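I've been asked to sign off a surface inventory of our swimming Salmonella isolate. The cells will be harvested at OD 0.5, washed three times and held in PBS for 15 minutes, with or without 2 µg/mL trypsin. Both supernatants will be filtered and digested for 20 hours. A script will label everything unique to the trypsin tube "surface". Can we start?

I keep returning to that script. It treats the untreated tube as a full record of what would be in the liquid anyway. But a treatment can alter what comes out of a sample, or what survives handling, and then the blank understates the background.

For us that means exported proteins. I should expect soluble FlgM beside flagellin after shaving, and little or none in the control, although the reason isn't known. The script would put it on the surface. Our matched digestion makes undigested control protein an unlikely explanation, but doesn't prevent the pattern.

So the bench work can start, but trypsin-only cannot mean surface. I'll have the script sort hits into anchored, secreted and cytoplasmic groups before comparing tubes. Secreted hits unique to trypsin will be labelled "protease-dependent recovery". I'll also check whether they track ribosomal proteins and elongation factor Tu, to assess leakage in each treatment.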